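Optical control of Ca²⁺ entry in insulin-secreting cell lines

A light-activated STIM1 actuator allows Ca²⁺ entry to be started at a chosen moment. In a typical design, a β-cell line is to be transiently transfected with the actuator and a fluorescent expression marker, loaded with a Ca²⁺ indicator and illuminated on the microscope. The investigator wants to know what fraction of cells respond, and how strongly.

The choice of construct matters most. STIM1 opens Orai channels, and activation depends on the ratio between the two. When hBACCS2 is expressed transiently in the β-cell line HIT-T15, cells with a brighter marker give smaller Fluo-8 responses. The customary selection of bright cells therefore enriches for weak responders. Usable Orai is limiting in the strongly expressing cells, although why this brings a decline instead of a plateau is unresolved. A trial in HEK293T does not reveal the difficulty, because nearly all those cells respond and gain nothing from extra ORAI1.

For HIT-T15, proceed as follows.

1. Transfect a construct carrying the actuator and its species-matched channel on one transcript, such as hBACCS2-IRES-ORAI1-IRES-mCherry. With the channel supplied, many cells respond throughout the expression range.
2. After 24–36 h, load with 2.5 μM Fluo-8/AM in darkness.
3. Transfer to Ringer's solution containing 2 mM CaCl₂ at room temperature.
4. Record marker brightness, then stimulate and image at 488 nm and 0.2 Hz.
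5. For each cell, calculate ΔF/F = (F₁₀₀ − F₀)/F₀, where F₀ is the initial fluorescence and F₁₀₀ is the fluorescence at 100 s.
6. Exclude cells with high resting Ca²⁺ or responses outside the indicator's range, and report their number. Retain nonresponders.
7. Set the working expression range from the measured responses.

The fly pair, dmBACCS2 with dOrai, also works across expression levels in this line and gives faster, larger responses than hBACCS2 alone. Keep its DNA dose modest, which reduces its dark activity in HEK293T.

For other β-cell lines, primary β-cells, stable expression or other STIM1 actuators, the relationship between expression and response is open. There, plot actuator-only ΔF/F against marker brightness, and compare with added ORAI1 if it falls. For transient work in HIT-T15, include the matching Orai from the first transfection and select expression levels by ΔF/F.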